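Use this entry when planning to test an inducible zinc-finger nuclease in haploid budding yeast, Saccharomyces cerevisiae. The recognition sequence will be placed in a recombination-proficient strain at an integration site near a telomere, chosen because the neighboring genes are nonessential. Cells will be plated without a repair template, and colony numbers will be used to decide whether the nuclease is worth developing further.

Confirm that a break at your site kills before judging any nuclease by survival. In fission yeast, nearly all cells survive cutting beside gal1, near a dispensable end, with recombination at an inward repeat the likely explanation. That rescue is established at that site, so test your own.

1. Inspect tens of kilobases on each side for repeats and essential genes, because healing could begin far from the cut.
2. Place an I-SceI site at the same position and induce that enzyme, so that activity is not in question.
3. Measure early cutting by qPCR across the site, normalized to an uncut locus. If little is seen, check induction and repeat, since rejoining restores the signal.
4. Count colonies with and without inducer. Include no-enzyme and no-site controls to expose unrelated toxicity.
5. If most sites are cut but plating is near normal, move to an internal site and retest, or score loss of an immediately distal marker, calibrated against measured cutting. Survival would otherwise reject working enzymes.
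6. If counts fall sharply only with both enzyme and site, keep the position and test your nuclease by survival.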